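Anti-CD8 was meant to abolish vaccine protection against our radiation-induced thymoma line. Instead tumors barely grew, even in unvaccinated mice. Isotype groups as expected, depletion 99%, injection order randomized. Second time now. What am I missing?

The thymoma itself probably expresses CD8, so your depleting antibody is acting as tumor therapy. Radiation-induced thymic lymphomas are often CD4/CD8 double positive or CD8 single positive, and suppression in unvaccinated mice is just what direct targeting predicts.

Stain the line for CD8 alpha, CD8 beta and CD4, with normal thymocytes as a positive control. Include a tumor from an isotype mouse, since expression can change in vivo. Avoid relying on tumors from depleted mice, where bound antibody can block staining and negative variants may have been selected. Dissociate mechanically if you can, because some digestion enzymes strip CD8.

If it is positive, the cleanest next experiment is to vaccinate and challenge background-matched Cd8a knockout and wild-type mice, with unvaccinated controls for each. Knockouts can develop compensatory cytotoxic responses, so complement this by transferring CD8 T cells from vaccinated or control donors into naive recipients before challenge. Purify them by negative selection to keep anti-CD8 out of the transfer.

If you would rather keep antibody depletion, knock out Cd8a in the tumor. Use a sorted negative pool to avoid clonal quirks, and confirm that it still grows and that the vaccine still protects. Loss of the antibody's effect in unvaccinated mice would also prove the mechanism. An anti-CD8 beta antibody such as 53-5.8 is an easier option only if the tumor expresses alpha without beta, and most double positive lines have both. Depleting earlier is unreliable because residual antibody can still coat the inoculum.

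Should the tumor prove CD8 negative even ex vivo, compare antibody with isotype in Rag knockout hosts. Continued suppression points to a T cell independent effect, so check endotoxin and try another clone. Loss of suppression suggests that host CD8 cells support growth, though that is a distant second possibility.

For now, these two experiments do not tell you whether the vaccine needs CD8 cells.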